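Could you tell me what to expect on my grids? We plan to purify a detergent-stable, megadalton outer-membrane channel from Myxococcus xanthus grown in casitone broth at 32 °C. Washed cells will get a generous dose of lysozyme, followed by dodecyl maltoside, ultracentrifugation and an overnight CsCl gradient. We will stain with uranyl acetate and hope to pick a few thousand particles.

Your only digestion happens while its substrate is still behind a membrane. When entry is the limiting step, even a large excess of reagent can leave the job unfinished. People who chemically modify the inner face of a transporter meet this: the reagent seems only partly effective until enough detergent is added to let it into the cell.

For you, the outer membrane may keep lysozyme from some of the peptidoglycan. In Bacteroidetes, the surviving scraps apparently hold OmpA-like proteins together in particles that pellet and band with large complexes. I can't promise that Myxococcus does the same, but I would suspect crowded grids with few channels, which you could mistake for poor expression.

Try digesting after the wall has been uncovered and concentrated. Lyse half your cells in 1% dodecyl maltoside, clarify, and spin at 140,000 × g for 40 minutes. Resuspend the pellet in Tris buffer with detergent, 500 mM NaCl, 5 mM EDTA and 0.5 mg/mL lysozyme. After 15 minutes at 37 °C, repeat the spin and load that pellet on the gradient. Process the other half your way, and identify the main bands from both by mass spectrometry. If wall fragments are responsible, the later digestion should give a much larger share of channel subunits.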